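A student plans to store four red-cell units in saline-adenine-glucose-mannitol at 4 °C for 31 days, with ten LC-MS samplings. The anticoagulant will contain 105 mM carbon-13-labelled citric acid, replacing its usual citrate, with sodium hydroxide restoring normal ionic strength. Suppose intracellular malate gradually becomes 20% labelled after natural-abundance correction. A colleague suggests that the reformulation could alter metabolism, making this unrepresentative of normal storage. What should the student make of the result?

The student should conclude that stored red cells take up citrate from the anticoagulant and convert some of it to malate, and can reasonably apply that conclusion to normal storage.

The colleague's concern would matter if the reformulation changed the cells' chemical surroundings, such as the citrate concentration, sodium content or pH. Standard citrate-phosphate-dextrose contains about 89 mM trisodium citrate and 16 mM citric acid, which together give the same 105 mM. Citric acid partly neutralised with sodium hydroxide is simply sodium citrate and water. At the same total citrate, restoring the ionic strength therefore gives essentially the same sodium content, pH and calcium chelation. Carbon-13 changes enzyme rates by a few percent at most, far too little to create this labelling. In addition, much of the anticoagulant leaves with the plasma, and the cells spend the 31 days in the usual additive solution.

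Because natural abundance has been subtracted and citrate is the only enriched source, the label in malate must have come from citrate. Mature red cells lack mitochondria, but they retain cytosolic enzymes that can do this, for example by cleaving citrate to oxaloacetate and reducing that to malate. The gradual rise fits slow, continuing metabolism in the cold.

By the end of storage, about a fifth of the malate pool carries citrate-derived carbon. The student should report that enrichment, with its time course and its spread across the four units.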